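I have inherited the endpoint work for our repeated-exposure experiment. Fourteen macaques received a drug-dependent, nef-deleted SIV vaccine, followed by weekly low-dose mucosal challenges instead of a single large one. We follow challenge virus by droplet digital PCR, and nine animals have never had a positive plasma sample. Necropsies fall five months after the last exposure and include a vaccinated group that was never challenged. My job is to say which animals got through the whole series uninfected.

My first instinct is to run digital PCR on the tissues and count the blanks as uninfected. But even an excellent instrument only counts genomes still in the sample. Any of those exposures could have started an infection that has since been contained. I need evidence that challenge virus once made protein, and Nef is the protein my vaccine cannot supply intact.

I will still assay serial plasma, tissue DNA and cell-associated RNA for each strain, and check that the deletion is unrepaired. Paired anti-p27 titres can back up an overt infection, although an unchanged titre clears nobody.

The essential addition is live mesenteric node cells. They get about 14 hours with Nef peptides (15-mers, overlap of 11, 5 µg/ml), plus costimulation and a secretion inhibitor. Any fragment retained in the vaccine stays out of the pool, or I could be measuring vaccination itself. My panel is CD3, CD4, CD8, IFN-γ, TNF-α and IL-2.

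For every cytokine combination, net response equals stimulated percentage minus medium-only percentage. I will start the threshold at 0.01% and lift it if counts are sparse or negative controls cross it. The unchallenged vaccinees are my best controls, backed by pre-challenge cells.

I also need fixed spleen, stained with an antibody that sees only wild-type Nef. A colleague can read coded slides alongside uninfected, vaccine-only and challenge-only sections, watching for diffuse signal with occasional foci. A blank slide will not cancel the T cell test, since memory may remain after protein has gone.

My table will keep four outcomes apart:

- Confirmed challenge viraemia means overt superinfection.
- Reproducible Nef responses, staining or trace challenge nucleic acid without viraemia mean probable controlled or cleared infection, more convincingly when they agree.
- Uniformly valid negatives without an antibody boost mean no evidence of infection, which falls short of proving sterilising immunity.
- Gaps or borderline values make an otherwise negative animal indeterminate.

This approach has had little validation, so I must judge background from our own controls. I cannot infer continuing replication from these traces.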